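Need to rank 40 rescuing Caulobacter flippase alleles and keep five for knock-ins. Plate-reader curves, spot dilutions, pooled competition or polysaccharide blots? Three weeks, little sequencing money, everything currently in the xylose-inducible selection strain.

Use spot dilutions on all 40, then plate-reader curves on the best dozen. Spots are cheap and expose suppressors, which can pass for rescue in liquid.

- In week one, move the alleles into a fresh selection background if you haven't already, since host mutations could otherwise decide your ranking. Meanwhile, use wild-type and empty-vector controls to find a discriminating xylose range, trying 0, 0.003, 0.03 and 0.3%, plus 0.2% glucose alone.
- In week two, grow two clones per allele permissively, wash, adjust to an OD660 of 0.1 and spot 5 µL of tenfold dilutions on PYE under permissive, intermediate and stringent conditions. Include both controls on every plate, and score plating efficiency and colony size after two to three days at 30°C.
- In week three, run the top twelve in triplicate on two days, avoiding edge wells. Rank by growth rate and check morphology, because filaments and holdfast-mediated sticking distort OD.

Blot only the finalists, and only if the assay already works, favouring yields near wild type per cell mass. Pooled competition resolves small differences better, but isn't worth the setup and sequencing here.

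Sanger sequence your five, breaking ties in favour of different mutations and rescue across the widest xylose range.

If xylose drives the pathway's initiating enzyme, keep all 40, since many could fail on knock-in. Weak flippases can cope with induced flux yet fail at native flux, even if your induced control makes nearly normal amounts of polysaccharide. Start building a recipient now with that enzyme under native control and an inducible wild-type flippase elsewhere, though this may outlast your three weeks. Knock in with inducer, then spot without it before settling on five.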